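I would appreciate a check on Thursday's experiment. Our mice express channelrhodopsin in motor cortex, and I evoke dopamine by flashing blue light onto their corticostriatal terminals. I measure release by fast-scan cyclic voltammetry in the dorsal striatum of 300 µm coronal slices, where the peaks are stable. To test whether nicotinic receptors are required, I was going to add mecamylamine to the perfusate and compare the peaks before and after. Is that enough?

Yes, your design suits the question. Drug delivery becomes a concern in awake animals given mecamylamine systemically, where optogenetically evoked cortical drive can keep releasing dopamine at doses that suppress sensory responses. Those experiments call for infusion at the fiber tip. You are perfusing slices, so the antagonist already reaches the recorded tissue directly at a concentration you control.

Go ahead with a standard wash-in. Leave a few minutes between flashes to let release recover, and collect several steady baseline responses. Switch to solution containing your usual slice concentration of mecamylamine, commonly around 10 µM, and continue at the same interval until the amplitude levels off. Hold the light power, electrode position and flow constant throughout.

Express the plateau response as a percentage of the baseline average. Interleave slices that receive vehicle for the same duration so that you can separate drug action from rundown, and account for slices coming from the same mouse in your statistics. A decline beyond that in the vehicle slices supports nicotinic dependence in your preparation.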